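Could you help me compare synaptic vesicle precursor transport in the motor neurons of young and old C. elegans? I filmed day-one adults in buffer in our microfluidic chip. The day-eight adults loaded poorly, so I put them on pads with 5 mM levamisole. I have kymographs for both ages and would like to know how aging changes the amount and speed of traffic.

First, re-image both ages with identical restraint, preferably drug-free, because age currently coincides with treatment. Levamisole can roughly double the mobile fraction of touch-neuron mitochondria while reducing anterograde speed. That limited evidence may not transfer to your cargo and dose, so test young adults with chip only, drug only and both, at constant chip pressure. If the combination tracks drug only, levamisole is responsible for any gap. If it tracks chip only, suspect mounting. Examine amount and speed separately. If old worms require levamisole, give both ages the same pads, dose and exposure.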